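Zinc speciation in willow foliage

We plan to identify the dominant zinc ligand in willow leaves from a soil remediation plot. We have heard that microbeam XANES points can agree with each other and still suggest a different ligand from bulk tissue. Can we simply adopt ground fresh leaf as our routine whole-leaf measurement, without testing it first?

Test it first. Grinding is a workable route to a bulk spectrum, but it has not been shown to give a truer answer. The discrepancy is known in zinc-rich spinach from smelter-contaminated soil, where hotspots can look histidine-like and the bulk malate-like. Radish looks mainly histidine-like even in bulk, so willow needs its own check.

1. Book one beamline for everything, so that instrument differences cannot pass for chemistry.

2. Calibrate against zinc foil and use one set of standards. Zinc histidine has a lower, broader white line than zinc malate, but its edge is only about 1 eV lower, so small offsets matter.

3. Map a representative fresh area and collect spectra on and off hotspots. Keep the leaf hydrated and compare successive scans, because drying or beam damage could alter the result.

4. Locate each point on the map's intensity histogram, allowing for thickness. Clean spectra need enough zinc, so even your off-hotspot points may be enriched.

5. Divide the background-subtracted counts in the sampled intensity range by the map total to obtain w, the share of zinc covered. A species with fraction f in that range has a whole-tissue fraction between w × f and w × f + 1 − w. This shows how much the points leave undecided.

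6. Measure a broad intact area. If no mixture of the point spectra reproduces it, a pool was missed. Longer counting or summing many weak spectra is the first thing to try for reaching it.

7. Grind that tissue and remeasure, since grinding may move zinc onto organic acids. A change indicates a preparation artifact, for which you should first try a broad beam on intact leaves.

8. Report points with their relative zinc loading. Agreement across all measurements supports calling them representative.

Adopt grinding for routine willow work once the ground and broad intact spectra match.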